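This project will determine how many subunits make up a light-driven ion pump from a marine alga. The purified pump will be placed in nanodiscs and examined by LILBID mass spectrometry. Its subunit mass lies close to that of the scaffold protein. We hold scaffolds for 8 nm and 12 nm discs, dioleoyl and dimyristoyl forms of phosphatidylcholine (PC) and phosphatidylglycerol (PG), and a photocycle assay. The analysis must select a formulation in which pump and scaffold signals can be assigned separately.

**Candidate selection.** Dimyristoyl PG will be the lead candidate, because residual lipid broadens scaffold peaks and this lipid leaves roughly half as much as dioleoyl PG. We will not select PC on the grounds that a neutral headgroup should detach more easily. PC retention stays high with either chain type, and dioleoyl PC and PG are expected to be equivalent. The smaller scaffold should remove a few additional dimyristoyl lipids and will be preferred if it accommodates the pump.

**Sample acceptance.** Empty discs will be screened first. Each preparation must be homogeneous by size exclusion, since a low count from badly formed discs says little about binding. Scaffold trimers or tetramers in a spectrum will prompt a review of the assembly.

**Acquisition.** Discs and lipid-free scaffolds will be measured as negative ions from 50 mM ammonium acetate near pH 7. Laser energy will be stepped upward until scaffold monomers with distinct adducts appear and will remain constant thereafter.

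**Primary outcome.** After conversion to a mass axis, we will compute N = (FWHM of lipid-bearing monomer − FWHM of bare scaffold) / lipid mass, where FWHM is the full width at half maximum. N captures the spread that causes overlap. Mean occupancy, calculated as centroid shift over lipid mass, will be reported separately and is not expected to agree.

**Decision rule.** Counts will be checked against resolved adduct peaks. Formulations within two lipids of each other will be considered tied unless replicates distinguish them. The acceptable formulation with the lowest N will go forward.

**Validation and limits.** The pump must show a normal photocycle in the chosen lipid before we report a subunit number, as headgroups can affect both assembly and function. Our expectations have a narrow basis in empty discs, and the screen will test them locally. We will not assume that they cover lipid sites on the pump, positive ions or electrospray.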